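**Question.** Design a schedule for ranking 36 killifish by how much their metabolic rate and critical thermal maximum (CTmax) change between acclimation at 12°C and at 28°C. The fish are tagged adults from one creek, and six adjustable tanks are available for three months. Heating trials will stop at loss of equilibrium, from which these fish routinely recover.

**Model answer.** Losing fish before their second test might seem the chief risk, but most fish recover from this endpoint, so losses should be few.

More important, every second measurement has another treatment behind it, and conditioning can endure after its source is gone. Wheat leaves illustrate this: a fixed freezing assay predicts hardiness better in late winter, possibly because earlier frosts have altered them.

Here the enduring influence is warmth. Killifish acclimated and tested warm still show roughly 1°C higher CTmax and reduced metabolism after four weeks cold, perhaps from slow acclimation or trial-induced hardening. Prior cold doesn't detectably shift warm values. Counterbalancing would thus rank warm starters too low for CTmax plasticity and too high for metabolic plasticity.

I would test all the ranked fish after four weeks at 12°C, then after four at 28°C, always measuring metabolism first. Additional fish at constant temperature would check for time and retesting effects. Were both orders required, I would allow six to eight weeks after cooling, estimate the order effect at each temperature, and rank within orders.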